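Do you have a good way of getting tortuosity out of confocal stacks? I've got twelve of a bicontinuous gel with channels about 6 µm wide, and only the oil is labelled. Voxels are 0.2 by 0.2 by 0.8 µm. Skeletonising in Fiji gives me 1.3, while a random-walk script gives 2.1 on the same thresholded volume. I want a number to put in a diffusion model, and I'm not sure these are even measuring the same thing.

They measure different things, and the random walk is the one relevant to your model. The skeleton gives geometric path length, ignoring constrictions and dead ends, and Fiji's branch ratios only describe paths between junctions. Random walks usually report the tortuosity factor, free diffusivity divided by long-time pore diffusivity. That compares with the geometric value squared, about 1.7, so 2.1 is plausible.

I'd run the binary stacks through TauFactor, which is free and solves steady diffusion along each axis. First resample to cubic voxels, say 0.4 µm, before thresholding. Check your script too, since treating your original voxels as cubes distorts z fourfold. Its mean squared displacement should be fitted in the linear regime, after walkers have crossed several channels.

Analyse the phase your solute travels in. For water, invert the mask, remembering that unlabelled solids will count as water. Crop depths where the signal fades, check the oil fraction against your composition, and aim for about ten channel widths per side. If z is too shallow or blurred, use x and y, provided the gel is isotropic.

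Report the mean and spread across the twelve stacks, and shift the threshold slightly to gauge sensitivity. For flux per total area, use D_eff = D₀ × ε/τ, where ε is that phase's volume fraction, without squaring τ again.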